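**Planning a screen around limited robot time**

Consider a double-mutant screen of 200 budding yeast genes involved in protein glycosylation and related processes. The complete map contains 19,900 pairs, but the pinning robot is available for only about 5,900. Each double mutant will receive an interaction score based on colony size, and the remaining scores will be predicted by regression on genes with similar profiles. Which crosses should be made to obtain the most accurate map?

A random scatter of pairs seems the natural choice, and it is sensible with about 40% or less unmeasured. This screen leaves about 70% unmeasured. In computationally masked yeast early secretory pathway data, once half or more is missing, imputation is better when a random reference panel is crossed against every gene. Results differ between laboratories, and the advantage is not established for new screens or other gene sets, so test it before booking the robot.

1. Size the panel. If u is the unmeasured fraction, the panel's share of the genes is approximately 1 − √u. Here that is 16%, or 32 genes, requiring 5,872 distinct crosses.
2. Obtain a densely measured map resembling the glycosylation set.
3. In one copy, select 16% of the genes at random and hide every pair in which neither gene was selected.
4. In another copy, hide equally many pairs at random.
5. Impute both with the regression intended for the screen, and correlate the predictions with the hidden scores.
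6. Repeat with fresh draws about 30 times, so that one lucky panel cannot decide the matter.

At this sparsity, also give the model any available network and genomic features, such as protein interactions and coexpression. With at least 70% missing, they can improve performance by roughly a fifth or more over similar-gene scores alone. Remove the hidden pairs from these features during the test, because interaction databases can contain the answers.

Expect approximate predictions under either design. Correlations above about 0.4 are a reasonable expectation with up to half the map missing, but predictions become rougher beyond that.

Plan on the 32-gene panel, and keep it if it consistently recovers the hidden scores better. Scatter the crosses if it does worse, and take the cheaper design if the two tie.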